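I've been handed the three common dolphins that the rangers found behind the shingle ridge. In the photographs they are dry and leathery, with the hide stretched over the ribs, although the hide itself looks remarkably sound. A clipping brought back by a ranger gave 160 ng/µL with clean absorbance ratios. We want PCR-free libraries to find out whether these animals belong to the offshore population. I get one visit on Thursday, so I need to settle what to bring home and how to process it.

That reading tempts me to collect only skin, but it tells me almost nothing about fragment length, which these libraries depend on. Sun and weather have probably broken up the DNA at the surface. Sheltered muscle may give less DNA in longer pieces, so my priority is plenty of frozen deep muscle.

1. I'll score each carcass as just dead (1), fresh (2), moderately decomposed (3), in advanced decomposition (4), or mummified (5). These look like stage 5, which can give better DNA than stage 4. At stages 1–3 skin would do, and at stage 4 I'd plan degraded-input libraries whatever the tissue.
2. I'll cut deep into the back, below and behind the dorsal fin, and take enough muscle for several extractions. Some pieces may yield almost nothing.
3. I'll bag the muscle and freeze it at −20 °C with no ethanol. Room-temperature ethanol is handier, but it risks losing the length I'm after.
4. I'll put backup skin in 96% ethanol, which protects skin in this state better than freezing does.
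5. I'll extract replicates, digesting muscle for about 1.5 hours and skin overnight.
6. I'll run automated electrophoresis to get the DNA integrity number, then check integrity, quantity, and purity individually against the provider's requirements. Below about 20 ng/µL, I won't discard an extract just for odd absorbance ratios.
7. I'll order shallow sequencing to measure the dolphin fraction, because long fragments could come from microbes.

I shouldn't oversell this. Support for muscle is thin and varies between labs, and it concerns integrity rather than sequencing success. Cutting deeper and processing extra tissue both make sense, but neither benefit has been tested. I'll compare skin and muscle from each animal and let those traces decide. If neither meets the PCR-free requirements, I'll switch to degraded-input libraries. I won't promise anyone PacBio data.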